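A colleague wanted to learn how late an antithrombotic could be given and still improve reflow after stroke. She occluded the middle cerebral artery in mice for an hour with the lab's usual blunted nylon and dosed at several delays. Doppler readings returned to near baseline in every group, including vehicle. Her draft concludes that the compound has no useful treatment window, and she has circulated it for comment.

This experiment cannot define a window, because the controls had almost nothing left to rescue. Pulling out ordinary nylon often restores most flow by itself.

She should repeat it with collagen on the blunted filaments to encourage platelet-driven obstruction that outlasts withdrawal. Each needs about 5 µg, applied by repeated dips in a 1 mg/ml fibrillar suspension and air-dried. Untreated flow may then stall near one-third of baseline. Since the approach is only lightly validated, she should verify that shortfall alongside bare-filament controls before retesting the delays.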